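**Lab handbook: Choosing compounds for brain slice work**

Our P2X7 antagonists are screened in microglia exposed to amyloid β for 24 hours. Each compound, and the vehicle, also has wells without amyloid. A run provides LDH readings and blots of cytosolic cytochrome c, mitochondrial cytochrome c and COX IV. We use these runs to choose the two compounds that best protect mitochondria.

1. Avoid ranking by cytosol. P2X7 appears to promote cytochrome c export in microvesicles, so protective antagonists could look harmful.
2. Divide mitochondrial cytochrome c by treatment-stable COX IV to correct loading, giving m.
3. Calculate L = 100 × (1 − m_amyloid/m_control) within each compound, because baselines can differ.
4. Whatever LDH shows, clear cells from the medium, pellet vesicles at 10,000 × g, and blot their cytochrome c, because export evidence remains limited.
5. Advance the two compounds that reproducibly lower L most against vehicle, since they best preserve mitochondrial cytochrome c.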